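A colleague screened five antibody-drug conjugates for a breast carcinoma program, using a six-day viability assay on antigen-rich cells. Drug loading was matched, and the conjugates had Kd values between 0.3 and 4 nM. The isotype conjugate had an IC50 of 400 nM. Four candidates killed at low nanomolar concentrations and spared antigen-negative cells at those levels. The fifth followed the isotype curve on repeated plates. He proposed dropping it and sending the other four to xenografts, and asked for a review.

His proposal is sound. Matching the isotype can wrongly condemn a moderate binder when background killing occurs at concentrations too low for it to occupy its target. Here the isotype's IC50 is 400 nM, so even the weakest binder reaches an occupancy of 400/(400 + 4), or 99%, by that point. The fifth conjugate had a wide concentration range in which to show targeted killing, and its failure is informative. He should drop it and take the other four into the usual dose-ranging xenografts with an isotype arm.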